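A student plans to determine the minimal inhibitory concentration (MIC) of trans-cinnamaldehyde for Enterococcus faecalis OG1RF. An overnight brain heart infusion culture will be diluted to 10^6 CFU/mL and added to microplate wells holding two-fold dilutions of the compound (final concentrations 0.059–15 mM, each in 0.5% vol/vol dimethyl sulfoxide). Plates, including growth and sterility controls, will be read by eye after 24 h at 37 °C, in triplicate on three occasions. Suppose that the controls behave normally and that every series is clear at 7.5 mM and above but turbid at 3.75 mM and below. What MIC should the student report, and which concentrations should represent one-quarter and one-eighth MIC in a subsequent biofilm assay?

The MIC is the lowest tested concentration that prevents visible growth under the stated conditions. Here the boundary falls between 3.75 and 7.5 mM in every series, with no skipped wells, so the remaining question is whether anything other than the intended dose could have placed it there.

One possibility is that dimethyl sulfoxide contributes to inhibition and exaggerates the compound's potency. To matter, it would have to shift the endpoint by a whole two-fold step. However, inhibition of enterococci generally requires several percent solvent or more, well above 0.5%. The turbid wells also contain the same solvent concentration as the clear ones, which shows directly that it permits growth. A substantial solvent contribution is therefore very unlikely.

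Another consideration is that cinnamaldehyde is somewhat volatile and can react with amines and thiols in rich broth, so its free concentration may fall over 24 h. An MIC is nevertheless defined by the concentration added, and such losses are part of its behaviour in that medium. Vapour transfer strong enough to distort the result would tend to weaken nearby growth controls or produce irregular endpoints, and neither occurred. Using the same medium and plate covering in the biofilm assay will keep the doses comparable.

The student should report an MIC of 7.5 mM, approximately 1 mg/mL, for OG1RF in brain heart infusion with the stated inoculum after 24 h at 37 °C. The actual threshold lies above 3.75 mM and at or below 7.5 mM, which is the normal resolution of a two-fold series. One-quarter MIC is 1.875 mM (about 1.88 mM), and one-eighth MIC is 0.9375 mM (about 0.94 mM). Both should be prepared in 0.5% dimethyl sulfoxide, alongside a solvent-matched control.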